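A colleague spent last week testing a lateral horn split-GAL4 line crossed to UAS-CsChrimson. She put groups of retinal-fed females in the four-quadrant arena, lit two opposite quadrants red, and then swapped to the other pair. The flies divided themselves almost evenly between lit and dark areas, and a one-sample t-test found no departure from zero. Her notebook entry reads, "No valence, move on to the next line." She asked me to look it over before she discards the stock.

An even split can arise when attraction to red light cancels avoidance driven by the neurons. Empty split-GAL4 flies carrying the effector can reliably favor red light, even when empty conventional GAL4 flies do not, so she should keep the stock. She needs to cross the enhancerless hemidriver pair to her CsChrimson stock and interleave those offspring with fresh experimental groups, matching retinal and illumination. The effect is her line's mean preference index minus the control's, with a confidence interval. Her controls may or may not be attracted, but a reliably negative difference would mean relative avoidance.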